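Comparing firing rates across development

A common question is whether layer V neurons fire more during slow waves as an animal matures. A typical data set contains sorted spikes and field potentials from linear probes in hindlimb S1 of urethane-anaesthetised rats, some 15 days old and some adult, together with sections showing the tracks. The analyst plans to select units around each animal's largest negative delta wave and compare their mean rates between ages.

Select units by anatomy, because this rule would compare juvenile layer VI with adult layer V. Adult delta reverses near 400 µm and peaks in layer V. At 15 days it reverses gradually around 750–900 µm, in layers IV–V, and is most negative in layer VI. The shift reflects immature middle-layer currents in layers of nearly adult thickness, so rescaling cannot remove it. Measure layer V boundaries along each track, divide by the shrinkage factor, √(processed area/original area), and compare rates only for units within those corrected depths.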